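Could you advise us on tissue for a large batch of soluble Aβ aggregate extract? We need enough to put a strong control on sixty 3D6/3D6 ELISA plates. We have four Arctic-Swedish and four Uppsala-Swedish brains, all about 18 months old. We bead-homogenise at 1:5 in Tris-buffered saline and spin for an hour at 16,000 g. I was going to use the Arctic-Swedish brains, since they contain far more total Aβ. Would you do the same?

I would try Uppsala-Swedish first. Its diffuse plaques probably disperse into fragments that stay in your supernatant, whereas dense Arctic-Swedish cores mostly pellet. It can thus give more signal from less Aβ. Evidence is limited, so extract a piece of each and compare supernatant volume multiplied by the dilution factor reaching your target signal. Also spin a portion at 100,000 g, where the order may reverse. If most signal sediments, mix your batch while dispensing, avoid further clarification, and do not describe it as rich in small oligomers.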